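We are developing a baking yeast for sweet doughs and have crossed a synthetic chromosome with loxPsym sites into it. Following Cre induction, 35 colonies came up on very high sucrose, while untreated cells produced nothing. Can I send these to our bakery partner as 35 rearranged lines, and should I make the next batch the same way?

Call them candidates for now. Untreated cells cannot reveal how many induced survivors escaped recombination, and it may be most of them. Evidence across strains is sparse, so check yours. Run PCR across loxPsym sites in random lines and sequence some negatives. Estimate the rearranged share as p + (1 − p)q, where p is the PCR-positive fraction and q is the fraction of sequenced negatives with changes. Next time, include a marker that Cre heritably switches on, select for it on the sucrose plates themselves, and again genotype a sample.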